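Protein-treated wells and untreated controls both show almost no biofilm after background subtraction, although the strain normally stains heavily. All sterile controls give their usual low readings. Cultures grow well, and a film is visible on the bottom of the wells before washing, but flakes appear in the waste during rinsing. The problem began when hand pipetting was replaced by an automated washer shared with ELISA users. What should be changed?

The washer is almost certainly stripping the biofilm off. You can see a film before washing and flakes in the waste, and ELISA programmes typically use fast dispensing and aspiration close to the well bottom.

The simplest fix is to return to hand washing. Remove the medium slowly from the edge, add 200 µL of PBS down the wall, and remove it gently, two or three times in all. To confirm the cause, grow two identical plates, wash one each way and stain them together. Heavy staining on only the hand-washed plate settles it.

If you need the washer, save a separate biofilm programme:

- Use the lowest dispense rate, aimed at the wall, since the jet can lift the film.
- Raise the aspiration pins to about 2 to 3 mm above the bottom, offset them towards the edge and reduce the suction if possible.
- Turn off shaking, bottom washing and crosswise aspiration.
- Start with two cycles of 200 µL. Raised pins leave more liquid behind, so add a cycle if the blanks rise.
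- Flush the lines with water, then prime with your own detergent-free buffer. ELISA buffer usually contains Tween 20, which can loosen biofilm.

Bare patches in the same position in every well point to the jet or pins. To check for detergent carryover, hand wash a few wells with buffer collected from the manifold and compare them with wells washed in fresh buffer.

If the gentlest settings still remove the film, rinse by hand, fix at 60 °C for an hour, and then stain as usual. Keep crystal violet out of the shared washer, and agree on a decontamination routine with the ELISA users if live cultures go through it.

Repeat the protein experiment once the untreated controls stain normally, because the current plates cannot tell you whether it works.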